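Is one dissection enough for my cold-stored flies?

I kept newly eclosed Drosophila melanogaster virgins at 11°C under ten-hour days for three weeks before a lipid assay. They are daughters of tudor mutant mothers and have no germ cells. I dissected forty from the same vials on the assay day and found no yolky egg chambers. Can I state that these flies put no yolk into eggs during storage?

Best answer: Yolk scores come from egg chambers, in which a germline-derived oocyte begins accumulating visible yolk at stage 8. A dissection shows only the chambers present that day. In ordinary females chilled just after eclosion, that matters a great deal. Roughly half may have yolk in the first two weeks, few have it near week three, probably because it is resorbed, and it returns in later weeks even in the cold. For such flies, a three-week zero would not support your statement.

Your females have no germ cells, however. They cannot make oocytes, so there were none to take up yolk earlier and lose it before you looked. Choosing another dissection date would give the same answer.

Go ahead with the statement and your lipid analysis. Report the maternal genotype, the storage conditions and the count of 0 out of 40 as routine confirmation of the phenotype. Keep your wording about yolk in eggs, since the fat body can still make yolk proteins without a germline. You do not need weekly dissections.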